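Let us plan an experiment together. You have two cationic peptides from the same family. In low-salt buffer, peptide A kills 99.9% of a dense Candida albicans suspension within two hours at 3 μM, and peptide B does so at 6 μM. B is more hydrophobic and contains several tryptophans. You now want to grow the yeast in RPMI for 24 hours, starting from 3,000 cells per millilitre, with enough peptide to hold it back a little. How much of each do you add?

You need a separate answer for each peptide, and the answer for B may be below 6 μM. Salt weakens these molecules, so it is tempting to raise both doses tenfold. But one analogue can lose nearly all its activity while another is only weakened. You are also using far fewer cells, exposing them for longer and asking only for inhibition. Those changes can cancel a small salt penalty. B might stop growth near its buffer value while A needs tens of times its own, reversing their ranking.

First, assess salt tolerance. Hydrophobicity and aromatic residues are clues. Retained killing in phosphate-buffered saline is better evidence, especially if circular dichroism shows helicity rising with salt. Buffer potency cannot tell you.

Second, run a pilot if you can. Make twofold dilutions from about 0.4 to 100 μM, matching your final medium, density and duration. Measure XTT reduction and find the IC90, where metabolic activity falls by 90%.

Third, start at a quarter to a half of each IC90, adjusting from the curve to leave enough biomass.

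Fourth, if a pilot is impossible, make separate guesses. For the probably tolerant B, take a quarter to a half of the buffer value, giving 1.5 to 3 μM. For the probably sensitive A, take 8 to 15 times its value, giving 24 to 45 μM.

Fifth, run a dilution plate beside the main cultures. Before committing samples, confirm that treated cells grew substantially, though less than controls, and that most kept intact membranes.

Please take that last step seriously. These factors are extrapolated from very few peptides, and the link with structure is only a correlation. Do not carry the doses into dense cultures, biofilms or plasma, where you may need much more peptide or see no activity.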